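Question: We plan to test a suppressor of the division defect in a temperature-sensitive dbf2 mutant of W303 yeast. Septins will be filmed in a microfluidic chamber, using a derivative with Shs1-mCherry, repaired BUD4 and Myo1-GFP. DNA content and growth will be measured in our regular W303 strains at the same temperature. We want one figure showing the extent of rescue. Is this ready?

Best answer: Your figure treats two versions of a stock as interchangeable. Anything resident in just one can alter its response, even when their controls look alike. Cancer cells with and without Mycoplasma can both have intact RNA, yet give quite different fragments after chemotherapy.

Your versions differ in Bud4, a septin stabilizer that regular W303 truncates. You could end up claiming complete rescue for filmed cells that never separated. With DMA2 overexpression, hyperactive Tem1 restores septin clearance and growth under either allele, but division by cytometry only under the truncation. The cause is unknown, so for your mutant this is a possibility to test.

Make control, mutant, suppressor and combined strains with each allele and identical tags. Confirm the defect in both backgrounds, then run cytometry and spots on all eight. Film the repaired set plus the truncated mutant and suppressed strains. Judge clearance, constriction, division and growth independently, and give each allele its own row in the figure.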